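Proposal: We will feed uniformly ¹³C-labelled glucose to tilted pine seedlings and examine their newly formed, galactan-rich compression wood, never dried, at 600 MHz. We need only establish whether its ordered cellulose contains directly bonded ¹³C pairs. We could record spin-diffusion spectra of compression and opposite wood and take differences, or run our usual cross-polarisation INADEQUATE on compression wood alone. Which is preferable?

Review: The usual experiment would be applied here to a crowded, largely rigid mixture. Immobile, disordered components give broad lines that obscure their neighbours. In this tissue galactan overlaps cellulose in that way, which is why assigning galactan takes spin diffusion and an opposite-wood subtraction.

That overlap will probably occur, but it matters only if it reaches the signal that answers the question. Ordered cellulose has its C4 at 89 ppm, about 10 ppm from galactan C4. An INADEQUATE correlation there demonstrates a labelled, bonded neighbour, however congested the rest of the spectrum is.

Run cross-polarisation INADEQUATE on the compression wood alone, and read the correlations at 89 ppm.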